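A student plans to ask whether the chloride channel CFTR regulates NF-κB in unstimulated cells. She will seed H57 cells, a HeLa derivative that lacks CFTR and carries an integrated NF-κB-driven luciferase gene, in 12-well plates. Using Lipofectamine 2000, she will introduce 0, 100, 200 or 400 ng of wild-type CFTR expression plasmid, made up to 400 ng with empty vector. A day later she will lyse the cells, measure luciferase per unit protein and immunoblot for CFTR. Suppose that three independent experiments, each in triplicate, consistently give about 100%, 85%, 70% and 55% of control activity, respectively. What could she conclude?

The main alternative to weigh is that making any extra protein lowers luciferase output. Empty vector matches DNA, lipid and roughly the promoter load, but not translation. As a rough estimate, a HeLa cell holds a few billion protein molecules. Even a million CFTR molecules, allowing for their size and for most new chains being degraded, would take around one percent of protein synthesis. To explain a 45% fall, the burden would have to be tens of times larger, or fall selectively on the reporter. Her reporter is integrated, so it is less exposed to competition than a co-transfected plasmid, and normalising to protein largely corrects for cell loss. Stress from misfolded CFTR would, if anything, tend to activate NF-κB. Burden is therefore unlikely to be the main explanation.

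I would also check whether enough cells can respond in time. Every cell carries the reporter, but only transfected cells make CFTR. A 45% fall needs roughly half of them transfected, unless neighbours are affected too. HeLa cells commonly reach roughly 60–80%, which would imply 55–75% suppression in expressing cells. That is substantial but feasible. CFTR appears within roughly 6–12 hours, while ordinary firefly luciferase has a half-life of about 3–4 hours, so the old enzyme has largely gone by harvest. The steps of 15, 15 and 15 points for 100, 100 and 200 ng of added plasmid are also consistent with a response beginning to saturate.

Provided the blot shows CFTR rising with dose, she can conclude that wild-type CFTR expression lowers basal NF-κB reporter activity dose-dependently, by about 45% at 400 ng. That supports CFTR as a negative regulator in these cells without an added stimulus. Whether this requires chloride conduction, or occurs at native levels in airway cells, is a separate question.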